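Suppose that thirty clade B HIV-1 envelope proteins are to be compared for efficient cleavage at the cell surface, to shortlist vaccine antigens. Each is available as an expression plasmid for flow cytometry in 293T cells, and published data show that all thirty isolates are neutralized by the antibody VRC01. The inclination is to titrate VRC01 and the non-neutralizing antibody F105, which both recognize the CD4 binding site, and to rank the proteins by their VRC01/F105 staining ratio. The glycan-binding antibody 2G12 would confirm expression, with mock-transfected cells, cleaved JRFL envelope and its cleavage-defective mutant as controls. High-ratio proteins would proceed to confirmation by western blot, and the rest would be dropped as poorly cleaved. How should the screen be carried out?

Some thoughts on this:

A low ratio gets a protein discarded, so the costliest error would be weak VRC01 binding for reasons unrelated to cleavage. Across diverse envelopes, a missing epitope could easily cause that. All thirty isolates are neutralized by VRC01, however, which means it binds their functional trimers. Yet binding well enough to stop a virus is a different test from lighting up a washed cell. If VRC01 stained faintly and F105 were excluded by a closed trimer, we would be dividing one near-background number by another. Bright JRFL controls would not warn us, and the discarded protein would never reach the blot.

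Nothing in the plan tells us whether this really occurs. It has been found experimentally that it does: some abundant, well-cleaved envelopes hardly stain at the CD4 binding site even though their viruses are neutralized. Examples are few, so we cannot estimate how many of our thirty are affected, but comparing VRC01 with 2G12 would expose them.

We should titrate the cleavage-dependent antibody PGT151 and F105, and judge each separately against 2G12, with PGT121 covering isolates that lack its glycans. High PGT151 with low F105 earns western blot confirmation regardless of VRC01. Expressed proteins that bind neither should be blotted before any decision. This should protect good candidates, although cutoffs must come from our own controls.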